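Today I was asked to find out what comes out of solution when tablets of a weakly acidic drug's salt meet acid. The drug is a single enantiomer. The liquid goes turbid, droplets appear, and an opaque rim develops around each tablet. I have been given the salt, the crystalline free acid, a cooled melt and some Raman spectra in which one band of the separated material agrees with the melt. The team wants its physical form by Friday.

What does that agreement buy me? It counts against the crystal we happen to own. Another polymorph might put its band exactly where the melt does, and droplets can crystallize within tens of minutes while staying spherical. Above all, then, I need separate evidence about order, at each place and time.

First, I'll sample the tablet face, turbid liquid and rim individually, perhaps at 2, 10, 20, 40 and 60 minutes, and measure them wet without delay. I'll look both inside and outside droplets. I'll log pH too, because the salt may neutralize the acid and redissolve the product.

Second, I'll compare full spectra with all three references, including 2850–3100 cm⁻¹. Amorphous material should show the melt's broad bands everywhere, so shifts or shoulders would suggest another form. I'll average about five differently oriented reference crystals, since orientation alters intensities but leaves positions alone.

Third, I'll run second harmonic generation (SHG) imaging however good the match looks. Enantiopure crystals are noncentrosymmetric and can give a signal, while amorphous material gives no bulk response. A narrow peak at half the excitation wavelength will distinguish it from fluorescence. Leftover salt might light up as well, so I'll overlay Raman images, using stimulated Raman for speed if available.

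Fourth, I'll rotate the polarization before trusting a dark region. If the instrument is booked, I'll use polarized microscopy or diffraction, as I would for centrosymmetric crystals.

Fifth, I'll take any suspected polymorph to powder X-ray diffraction, noting that drying may alter it, and repeat the dissolution because runs can give different forms. Evidence on how common this problem is remains thin, so my own replicates must decide.

I'll say "amorphous" only with a whole-spectrum match and no detectable order. Until then, I can report only that the band differs from our reference crystal and cannot distinguish amorphous drug from another crystal form.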